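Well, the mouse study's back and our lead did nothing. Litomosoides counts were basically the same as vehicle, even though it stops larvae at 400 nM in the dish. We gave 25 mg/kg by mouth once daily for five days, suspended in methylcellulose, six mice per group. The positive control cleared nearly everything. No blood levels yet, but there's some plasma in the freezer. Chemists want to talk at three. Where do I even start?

Start with the frozen plasma, because my best bet is that too little compound reached the worms. Get LC-MS/MS levels, check the sampling times, and compare unbound concentrations with your 400 nM.

At three, ask for solubility, mouse microsomal stability, plasma binding and a single-dose PK study, oral and IV, sampled over 24 hours. Have any leftover suspension assayed too. Poor absorption calls for a better formulation, while rapid clearance calls for twice-daily dosing or a more stable analogue.

If exposure was good, suspect the biology. Larvae may stop moving without dying, and adults may be insensitive, so test the stage you treated, with serum and a washout. If your larvae were grown in culture, retest on ones from animals, going as high as solubility allows. Culture can leave heartworm larvae stunted and unusually drug-sensitive, and the same may hold for Litomosoides. Check too that necropsy wasn't too early for a slow killer.

I'd hold off on another efficacy study until you have the PK.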